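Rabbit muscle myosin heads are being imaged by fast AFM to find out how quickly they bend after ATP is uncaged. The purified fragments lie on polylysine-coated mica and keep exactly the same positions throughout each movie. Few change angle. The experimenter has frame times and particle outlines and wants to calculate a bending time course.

The heads never budge on polylysine, so their bending may be restrained too. Model each image as shape(time, surface), shifted and rotated, plus noise. Alignment removes displacement, and averaging N simultaneous particles divides independent noise by √N. Neither operation removes the surface's influence on shape.

Therefore, minimize attachment first. Try uncoated mica pretreated with 1 M KCl for 30 minutes and rinsed into imaging buffer. Accept movement and average about ten aligned heads per frame, cutting noise roughly threefold. This extrapolates from P2X4, so verify it by comparing surfaces for myosin.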